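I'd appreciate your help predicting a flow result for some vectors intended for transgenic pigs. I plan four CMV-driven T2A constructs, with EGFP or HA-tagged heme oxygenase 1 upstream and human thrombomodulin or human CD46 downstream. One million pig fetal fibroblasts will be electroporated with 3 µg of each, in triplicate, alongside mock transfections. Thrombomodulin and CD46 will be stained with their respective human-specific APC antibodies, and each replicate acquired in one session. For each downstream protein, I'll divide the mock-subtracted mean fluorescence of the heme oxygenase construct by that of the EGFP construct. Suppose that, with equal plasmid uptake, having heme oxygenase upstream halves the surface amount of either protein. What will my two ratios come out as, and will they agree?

Let's write each mean as background plus the product of three things: the fraction of cells transfected, the surface protein per transfected cell, and the signal per molecule. Subtracting the stained mock removes the background. Within each ratio we use the same antibody in the same session, so signal per molecule cancels, and equal uptake cancels the transfected fraction. We are left with relative surface amount, even if CD46 stains much more brightly than thrombomodulin.

We should ask whether EGFP inflates the denominator, since the mock cannot correct for it. To pull 0.5 down to 0.4, it would have to add a quarter as much signal as the antibody does. But APC is excited at around 640 nm, where EGFP essentially doesn't absorb, so spillover should be negligible.

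What about the fibroblasts' own pig CD46 and thrombomodulin? The antibodies are human-specific, and any slight residual binding is also present in the mock. Heme oxygenase would have to shift that background by a sizeable fraction of a CMV-driven signal, which is unlikely.

So we expect both ratios to come out near 0.5 and to agree within experimental scatter. We should use arithmetic means from the same live, single-cell gate throughout, with saturating antibody and signals on scale. That gate should ignore EGFP, since only half the constructs carry it.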